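What else carries the tag by which a cell is chosen? Immunologists trained on mice use CD4 to recognise T cells, assuming that B cells lack it. In rat spleen, however, most marginal zone B cells carry it too, inflating the T-cell count unless a second identifier, CD3, is required. A tag can acquire new owners whenever the population searched changes.

**Worked case**

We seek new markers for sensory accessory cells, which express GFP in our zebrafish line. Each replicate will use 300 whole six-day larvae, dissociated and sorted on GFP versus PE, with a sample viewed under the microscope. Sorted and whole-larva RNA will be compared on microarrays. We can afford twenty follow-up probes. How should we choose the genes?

Here too, membership rests on a single tag, and all its bearers will be pooled. Green fluorescence stands for CD4, and digestive cells, perhaps autofluorescent or faintly expressing GFP, for the B cells. Unlike a cell count, however, an enrichment ranking can be dominated by a small minority. The top twenty might yield mostly pancreas probes.

Pancreatic enzyme transcripts are so plentiful and exclusive that they can beat true markers and stress genes even after gating and microscopy. Therefore assign the leading genes to tissues, and treat any block from one foreign organ as suspected co-sorting. Let known, tissue-restricted markers set the search depth, which may exceed a hundred places. Spread the twenty probes across that range and hybridize them to intact larvae.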